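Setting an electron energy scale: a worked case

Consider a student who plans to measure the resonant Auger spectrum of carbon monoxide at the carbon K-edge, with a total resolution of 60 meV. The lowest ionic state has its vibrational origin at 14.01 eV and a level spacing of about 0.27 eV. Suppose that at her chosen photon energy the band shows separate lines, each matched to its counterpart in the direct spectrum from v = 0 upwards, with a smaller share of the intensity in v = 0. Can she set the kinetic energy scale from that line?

She can, and the standard procedure applies. An origin fails as a reference when resonant excitation reshapes a band so much that the line can no longer be picked out. The first band of gaseous pyrrole behaves this way at the carbon edge. In such a case, one compares spectra taken on and several eV below the resonance with matching settings, then tests whether the prominent peak of the least altered band is steady enough to use instead.

Here, however, the v = 0 line is resolved and its assignment is secure. Its reduced share of the intensity does not matter. A binding energy is the difference between a level of the ion and a level of the neutral molecule, so it is the same whether the ion forms directly or through a core-excited state.

The student should fit the line to obtain its measured kinetic energy, KE_ref. With the calibrated photon energy hν, the correction is Δ = (hν − 14.01 eV) − KE_ref. She keeps the origin as her reference and adds Δ to every point on the kinetic energy axis.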